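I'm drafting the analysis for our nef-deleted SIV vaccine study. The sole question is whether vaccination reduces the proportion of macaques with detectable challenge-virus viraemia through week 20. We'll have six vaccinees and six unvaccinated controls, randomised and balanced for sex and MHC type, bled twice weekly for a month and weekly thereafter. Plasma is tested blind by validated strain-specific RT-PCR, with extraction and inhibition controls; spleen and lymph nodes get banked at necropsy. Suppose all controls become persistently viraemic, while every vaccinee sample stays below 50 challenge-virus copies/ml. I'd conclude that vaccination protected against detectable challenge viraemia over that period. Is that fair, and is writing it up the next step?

Six viraemic controls out of six against none of six vaccinees gives a two-sided Fisher's exact probability of about 0.002. The groups are small, but that separation is strong evidence of an effect. Macaques differ in their natural control of SIV, particularly by MHC type, yet randomisation with MHC and sex balanced makes a chance collection of resistant vaccinees a poor explanation. Persistent viraemia in every control also shows that the challenge worked.

I next consider what counts as virus, because a nef-deleted vaccine replicates and total SIV RNA would mix two sources. The validated strain-specific assay separates them. A negative tube could reflect either little virus or a failed reaction, but the extraction and inhibition controls address that, while blinding guards against reading the groups differently.

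Could the vaccinees have had viraemia at different times from the controls and been missed? Twice-weekly bleeds cover the acute peak, and weekly bleeds should catch a delayed or sustained breakthrough. A very brief blip between visits remains possible, but it would not overturn a comparison of detectable viraemia on a shared schedule this dense.

Plasma is also not interchangeable with lymphoid tissue. Challenge virus could persist in spleen or nodes while blood stays below 50 copies/ml, which would matter greatly for a claim of sterilising immunity. Your conclusion, however, concerns only detectable viraemia through week 20. Finding challenge virus in the banked tissues would leave that statement true, and finding none would leave it unchanged, so testing them is not a prerequisite. Similarly, six animals cannot establish that every future vaccinee would be protected, but your wording makes no such promise.

On those results, I think the conclusion is fair and writing up is the next step. Vaccination protected against detectable challenge-virus viraemia through week 20, with none of six vaccinees and all six controls reaching the threshold of 50 copies/ml.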